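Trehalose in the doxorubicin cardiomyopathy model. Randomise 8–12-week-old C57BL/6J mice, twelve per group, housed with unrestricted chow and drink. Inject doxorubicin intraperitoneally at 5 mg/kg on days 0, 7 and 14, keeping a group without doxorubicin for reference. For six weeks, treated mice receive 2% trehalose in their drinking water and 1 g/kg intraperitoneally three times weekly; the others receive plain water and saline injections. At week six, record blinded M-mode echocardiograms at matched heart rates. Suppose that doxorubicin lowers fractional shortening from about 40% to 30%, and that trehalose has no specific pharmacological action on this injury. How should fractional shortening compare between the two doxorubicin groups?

Fractional shortening depends on contractility, loading and heart rate. With heart rate matched and a specific drug action excluded, trehalose could separate the groups only through some general effect on nutrition or circulation.

Extra nourishment is a reasonable concern, because doxorubicin reduces appetite and body weight. A mouse drinking roughly 4 mL daily would take in 80 mg of trehalose, or about 0.3 kcal. The injections, around 25 mg each, add less than 0.05 kcal per day on average. Against a normal intake of roughly 10–12 kcal, this is about 3%. Even doubled drinking or a spell of poor appetite would leave it a modest supplement, which freely fed animals can offset by eating less chow. Preventing cardiac wasting enough to recover several points of shortening would probably require far more nutritional support.

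Fluid balance could also matter, since sweetened water may encourage drinking and better filling can raise shortening. However, both groups have unrestricted water, the controls receive saline injections, and surplus water is excreted. The echocardiogram also comes four weeks after the last doxorubicin dose, when acute dehydration should have passed. Each trehalose injection supplies only about 3 mmol/kg of solute, and any resulting fluid shift should resolve within hours. It would be relevant only if imaging closely followed an injection, which is easily avoided. A sustained difference in loading large enough to conceal much of a ten-point deficit is unlikely.

Fractional shortening should therefore be about 30% in both doxorubicin groups, compared with about 40% in the reference group. The calories and fluid associated with this regimen should not produce an appreciable apparent rescue.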